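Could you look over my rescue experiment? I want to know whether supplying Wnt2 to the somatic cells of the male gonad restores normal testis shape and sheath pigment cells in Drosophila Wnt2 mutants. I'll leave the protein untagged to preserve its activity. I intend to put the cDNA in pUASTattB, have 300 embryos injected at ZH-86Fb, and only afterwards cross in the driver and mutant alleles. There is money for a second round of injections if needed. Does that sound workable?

Change the vector before you clone: use pJFRC81-Insulated-GGA and keep ZH-86Fb. That pairing yields lines for Wnt2 and the other six fly Wnts. Spell out the name when ordering, or you could receive ordinary pJFRC81, which is a different backbone.

Holding back the driver won't protect you. Untagged Wnt2 in pUASTattB can kill injected animals as larvae or pupae with no Gal4 at all, seemingly through low-level expression from the hsp70 promoter. In that event, your second round would not help, and neither would a cooler incubator or a thinner injection mix.

The picture isn't the same in every lab, at least for Wg, so verify how your construct behaves. Have your 300 embryos injected alongside a GFP control in the same vector and site, and ask for counts of larvae, pupae, adults and founders. If Wnt2 causes far more deaths and gives no founders, spend the spare money on a redesign.

Check the lines you recover for homozygous viability and for expression with and without Gal4, and include mutants carrying only UAS-Wnt2 when you score testes. For now, put the cDNA into pJFRC81-Insulated-GGA.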